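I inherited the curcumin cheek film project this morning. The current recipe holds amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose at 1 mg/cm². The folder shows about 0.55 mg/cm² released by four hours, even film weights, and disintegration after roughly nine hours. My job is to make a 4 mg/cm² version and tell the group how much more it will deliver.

I cannot promise even the present 0.55 mg/cm². With that many amorphous particles dissolving inside a lingering gel, curcumin could precipitate before escaping, and delivery might halve or worse. The evidence is narrow, so I will test both loadings side by side and compare curves of mass released per area. If the heavier film gives less, I will move to hydroxypropyl starch and confirm that it disintegrates sooner. I will leave plasticizer swaps and minor additives until last, since helping a lightly loaded film says little about rescuing this one.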